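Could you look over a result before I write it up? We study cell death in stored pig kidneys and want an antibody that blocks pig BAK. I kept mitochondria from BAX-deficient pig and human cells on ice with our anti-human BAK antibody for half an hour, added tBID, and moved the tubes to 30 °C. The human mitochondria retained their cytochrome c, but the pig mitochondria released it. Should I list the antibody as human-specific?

Not yet. Pig BAK may bind slowly and stay mostly free on ice. Once tBID arrives, activation can outrun binding, and release is irreversible. Your human control cannot exclude this.

Pre-incubate both species' mitochondria with antibody **at 30 °C before adding tBID**, starting with 0.1 mg/mL for 30 minutes. Run your ice version alongside. Include warmed tubes without tBID, with and without antibody, to catch release caused by warmth alone.

If protection appears, report that the antibody inhibits pig BAK after pre-incubation at 30 °C. Until you have tried this, your negative is inconclusive.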